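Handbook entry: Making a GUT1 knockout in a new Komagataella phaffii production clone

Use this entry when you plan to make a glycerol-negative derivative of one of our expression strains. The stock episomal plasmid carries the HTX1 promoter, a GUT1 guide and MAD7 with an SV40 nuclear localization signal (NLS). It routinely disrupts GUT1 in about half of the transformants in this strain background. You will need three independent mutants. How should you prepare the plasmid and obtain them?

Use the stock plasmid unchanged. The NLS deserves attention in a new MAD7 build, because human-codon MAD7 with SV40 gives few or no GUT1 mutants in this yeast and edits far better with the host's Set7 NLS. Our plasmid already edits about half of transformants at this locus and in this background, which is ample for three mutants.

1. **Prepare DNA from the verified stock, keeping SV40.** A construct that gives enough mutants needs no new tag. An exchange would not even be a certain improvement, since MAD7 with K. phaffii codons, for example, can edit with SV40 and fail with Set7.

2. **Leave the coding sequence, scaffold and guide alone.** The known editing rate belongs to this exact combination. If the gene ever needs resynthesis, have it copied exactly, because codon versions differ in performance.

3. **Transform 100 ng and plate on selective rich medium.** The mutants you want use glycerol poorly, so they need another carbon source for recovery.

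4. **Pick about 40 colonies at random.** At the usual rate, this should give around 20 candidates. Random picking also gives a fair check that the plasmid is performing normally.

5. **Patch each onto 1% glycerol minimal medium and YPD, alongside the parent.** A candidate grows poorly on glycerol but normally on YPD. The rich plate rules out generally sick clones, and the parent shows that the glycerol plates support growth.

6. **Streak several candidates to single colonies and sequence the target.** Streaking separates mixed populations, and sequencing confirms the disruption.

7. **Passage confirmed clones without selection.** Check for loss of the plasmid's resistance marker, so that the finished strains no longer carry the nuclease.

8. **Freeze three independent mutants.** Record the editing rate, and keep the SV40 plasmid as the stock for this job.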